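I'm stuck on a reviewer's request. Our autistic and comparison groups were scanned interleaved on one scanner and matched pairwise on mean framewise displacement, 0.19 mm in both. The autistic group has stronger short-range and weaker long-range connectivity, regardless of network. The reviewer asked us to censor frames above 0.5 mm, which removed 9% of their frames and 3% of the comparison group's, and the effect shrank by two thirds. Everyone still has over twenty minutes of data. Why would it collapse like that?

Most likely, much of the original effect was motion. Matching on mean displacement doesn't match how the movement is distributed: with equal means and three times as many frames above 0.5 mm, your autistic group must be stiller between movements but have more jerks. Those spikes have an outsized influence on correlations, and they typically inflate short-range connectivity relative to long-range, regardless of network, which is exactly your pattern. Data loss is a poor explanation with over twenty minutes left.

To confirm it, remove the same number of frames from each person at random, in blocks of similar length, a few hundred times. If the effect survives that but collapses with real censoring, the high-motion frames were carrying it.

The remaining third may also be artefact, since disturbances outlast the movement. Try 0.3 and 0.2 mm thresholds, also dropping one frame before and two after, and censor within the nuisance regression, interpolating before any filtering so spikes don't spread. Then check whether each edge's correlation with spike fraction still depends on distance, and repeat the comparison in a subset matched on spike fraction.

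Motion's timing can differ too, so compare the groups on each displacement trace's mean, median, spread, skewness, maximum, frequency balance and Hurst index (persistence). Standardise these and covary about five principal components, adding more if the features still predict residual connectivity in a permutation test. This can also remove real differences, so report results with and without them.

If the effect levels off with a confidence interval clear of zero, report that smaller estimate as robust to the motion you measured. If it keeps shrinking, you can't separate it from motion. Either way, I'd make the censored analysis primary and show the reviewer both.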